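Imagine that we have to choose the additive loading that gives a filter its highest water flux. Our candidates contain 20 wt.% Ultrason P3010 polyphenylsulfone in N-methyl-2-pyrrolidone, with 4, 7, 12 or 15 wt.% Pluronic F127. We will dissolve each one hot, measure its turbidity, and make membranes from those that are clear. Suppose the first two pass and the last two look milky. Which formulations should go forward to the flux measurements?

Most of us would reheat the milky pair and then drop them, losing two castable candidates. These blends demix on heating, so more heat cannot rescue them, but cold does. Finish dissolving and degassing, seal those two flasks, and chill them to about −16 °C, trying overnight first. Let them come back to room temperature unheated, check that they are clear, and cast promptly, because the haze may return. The lower loadings need no chill. Take all four forward, noting which were chilled, and let the flux measurements decide.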